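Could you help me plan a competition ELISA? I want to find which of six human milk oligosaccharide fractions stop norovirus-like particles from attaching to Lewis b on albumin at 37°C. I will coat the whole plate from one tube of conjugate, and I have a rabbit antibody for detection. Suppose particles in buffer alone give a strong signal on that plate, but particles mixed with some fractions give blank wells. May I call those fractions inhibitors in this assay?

Most people would first titrate each fraction and compare it with the buffer-only wells, and that is the right approach here.

Blank wells mislead when they are the sole evidence that a protein does not recognize a glycan. Canine norovirus particles can bind Lewis b on albumin but read negative on polyacrylamide, and in a few experiments they bind weakly at 4°C to glycans that are negative at 37°C. Your buffer-only wells, however, show strong binding to the very same coating at the very same temperature. An inaccessible glycan, a poor coat, a degraded reagent or a need for cold would blank those wells too. The difference between your wells is the fraction you add.

1. Coat a high-binding plate with 1 μg of conjugate per well in 100 mM carbonate, pH 9.6, overnight at 37°C in a humidified box.
2. Wash three times with PBS/0.05% Tween 20, and repeat that wash between the plate incubations below.
3. Block for 1 hour at 37°C with your usual blocker.
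4. Meanwhile, mix particles at a final 10 μg/ml with serial dilutions of each fraction or with buffer alone. Prepare particle-free wells for background.
5. Add the mixtures in duplicate and incubate for 1 hour at 37°C.
6. Add the rabbit antibody and then a peroxidase-linked secondary, each in blocker for 1 hour at 37°C.
7. Develop with TMB, stop with 1 N phosphoric acid and read at 450 nm.
8. Subtract background and calculate percent inhibition as 100 × (1 − signal with fraction / signal with buffer alone).

Call the fractions that remove the signal inhibitors of attachment to this conjugate, and rank them by the concentration that halves it.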